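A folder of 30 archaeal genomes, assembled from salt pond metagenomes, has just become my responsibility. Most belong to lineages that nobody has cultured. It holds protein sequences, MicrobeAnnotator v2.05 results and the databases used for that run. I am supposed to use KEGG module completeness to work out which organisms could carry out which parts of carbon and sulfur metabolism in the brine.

KO calls like these arise when proteins are scored against KOfam profiles, each built from known members of an ortholog group. Most profiles come with a bit score threshold that separates members from lookalikes, but those made from very few sequences have none. MicrobeAnnotator v2.05 then takes any match at all. If I simply read off its module scores, I could give an organism a role in the pond on the strength of a chance resemblance.

Dealing with those profiles comes first and matters most. I will pull every entry without a numerical threshold from the saved KOfam metadata and erase those KOs from all 30 lists, even where the source column says KOfam.

Some may be needed for sulfur metabolism. For each of those, I will run the profile against its founding sequences and let the lowest bit score become the requirement for reinstatement. A small e-value would not be enough, since related enzymes with other jobs can achieve one. If I cannot obtain the sequences, the dependent modules will be recorded as unassessed.

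For ordinary profiles, I will retain whatever clears the threshold. Uncultured lineages probably have real enzymes that fall short, so I will repeat the search and save the unfiltered hits. For each protein left blank, I will consider only hits scoring at least 50% of the threshold with e-values of 1e-5 or lower. If they name exactly one KO, I will assign it. If they name two or more, the protein stays blank.

Each protein then contributes its accepted hit with the lowest e-value to a fresh completeness calculation. I will compare scores after each stage and trace any oddly widespread short module to its evidence.

This approach has been checked only computationally and only in bacteria, so the cutoffs may suit archaea less well. Before assigning an ecological role, I will align the key proteins with characterized references and examine their domains and surrounding genes.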